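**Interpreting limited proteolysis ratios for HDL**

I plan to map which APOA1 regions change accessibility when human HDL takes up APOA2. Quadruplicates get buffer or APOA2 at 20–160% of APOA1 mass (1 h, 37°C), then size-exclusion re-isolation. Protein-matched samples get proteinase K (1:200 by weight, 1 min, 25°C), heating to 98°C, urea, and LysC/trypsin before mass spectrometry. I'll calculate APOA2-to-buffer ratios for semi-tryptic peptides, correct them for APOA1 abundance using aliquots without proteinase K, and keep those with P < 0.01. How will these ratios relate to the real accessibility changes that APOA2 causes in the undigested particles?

The ratios should give a good map of where APOA1 accessibility changes, and generally in which direction. A corrected semi-tryptic ratio above one indicates more cleavage at that site after APOA2 uptake, while a ratio below one indicates protection. Their size is semi-quantitative, so a twofold ratio need not mean twice the exposed surface.

The one-minute, low-dose digestion favours sites that are already exposed or flexible in the intact particle. Heating then stops proteinase K, and the non-tryptic peptide ends preserve a record of where it cut.

Could simply adding protein shift the peptides by competing for the protease? That would require appreciably more substrate per enzyme in the APOA2 samples. However, size exclusion removes unbound protein, and matching total protein holds the enzyme-to-substrate ratio at 1:200. APOA2 can displace some APOA1, but your aliquots without proteinase K correct for that change in abundance. Small differences in digestion time affect both groups and appear as scatter among the quadruplicates, so they are unlikely to create a local pattern that strengthens with APOA2 dose.

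Map the non-tryptic ends onto the APOA1 sequence, and give most weight to neighbouring peptides that move together across the dose series, since about one in a hundred unchanged peptides will pass your threshold by chance. Those clusters identify the regions that APOA2 exposes or protects in the APOA1 remaining on HDL.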